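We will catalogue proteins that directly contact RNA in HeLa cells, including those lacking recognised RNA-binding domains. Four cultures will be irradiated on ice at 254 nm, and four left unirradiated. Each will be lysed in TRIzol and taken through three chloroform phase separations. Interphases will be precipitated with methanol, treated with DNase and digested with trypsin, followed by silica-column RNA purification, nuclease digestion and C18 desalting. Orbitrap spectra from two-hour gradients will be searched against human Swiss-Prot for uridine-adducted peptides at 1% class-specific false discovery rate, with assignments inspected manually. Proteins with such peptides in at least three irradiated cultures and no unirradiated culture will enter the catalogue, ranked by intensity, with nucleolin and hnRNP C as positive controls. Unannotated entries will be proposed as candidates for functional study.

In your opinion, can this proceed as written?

To enter this catalogue, a protein must become covalently attached to RNA and deliver a peptide still bearing that attachment to the spectrometer. Irradiation at 254 nm links residues essentially touching the bases, so indirect partners are unlikely to acquire the adduct. In TRIzol, free RNA moves into the aqueous phase and free protein into the organic phase, while crosslinked complexes collect at the interphase. Some complexes with very short RNAs may escape, which reduces coverage without creating false entries.

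Glycoproteins and DNA-associated proteins can also persist at the interphase. That would matter if presence there counted as evidence of binding, but here it does not. DNase degrades the DNA, trypsin releases unattached peptides, and silica purification selects RNA with its attached remnants. Any remaining contaminant must still show a uridine adduct and dependence on irradiation.

The desired material could itself be lost on the columns, but the order of steps protects it. Trypsin acts first, leaving long RNA carrying small peptides, which should bind silica much as ordinary RNA does. Nuclease treatment then leaves peptides with short adducts, most of which should be retained on C18. Some very hydrophilic peptides and contacts with other bases will be missed, but the plan makes no claim that absent proteins cannot bind RNA.

At identification, adducts can fragment or be confused with other modifications. Class-specific error control prevents ordinary peptides from masking a high error rate among adducted ones, while manual inspection and unirradiated cultures provide further protection. Intensity reflects abundance, crosslinking efficiency and ionisation, so the ranking is not a measure of affinity, but it does not determine membership. Likewise, contact need not imply function, and unannotated proteins are only being proposed as candidates.

The remaining risks mainly concern incomplete coverage and are unlikely to undermine the stated aim. With reasonably high confidence, the work can proceed as written.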